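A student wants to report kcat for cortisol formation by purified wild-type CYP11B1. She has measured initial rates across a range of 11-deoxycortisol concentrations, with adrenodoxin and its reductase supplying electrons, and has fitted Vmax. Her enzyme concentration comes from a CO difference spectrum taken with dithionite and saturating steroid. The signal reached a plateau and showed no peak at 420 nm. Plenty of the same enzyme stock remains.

**1. Can she divide Vmax by the concentration she already has?**

No, she should measure it again. Dithionite reduces only part of CYP11B1, even when substrate is saturating, and the CO complex is unstable. The ferric remainder binds no CO and cancels out of a difference spectrum, so a clean plateau can conceal it. Since kcat = Vmax/[E], counting half the enzyme would double her answer. No typical shortfall is established, so she cannot apply a correction factor.

**2. How should she measure the stock?**

She should prepare two room-temperature samples at about 1 µM in 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. After each addition, she records an absolute spectrum in a 1 cm cell against a matched enzyme-free blank.

The first sample receives 400 µM 11-deoxycorticosterone from concentrated DMSO stock. Its peak should move to about 392 nm and stay unchanged with more steroid. The stock concentration in µM is A393 × dilution / 0.096.

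The second receives 5 mM Cymal-5 instead of steroid, because this detergent allows complete conversion. She adds a few grains of fresh dithionite, saves a spectrum, gently bubbles CO and scans until the 448 nm peak is maximal. A surviving 392 nm band indicates unreduced enzyme, while a 420 nm bump suggests inactive P420. If neither appears, she subtracts the saved spectrum and calculates (ΔA450 − ΔA490) × dilution / 0.091.

**3. Which value belongs in kcat?**

If conversion is complete and the estimates agree, either serves. If reduction stalls or P420 grows, the CO figure is a lower bound and she should use the 393 nm figure. That requires pure protein and a clean spin shift, since it uses a general P450 coefficient and can include inactive heme. She then divides Vmax by the enzyme concentration after dilution into the reaction. Cymal-5 stays out of any repeat rate measurements because it may bind like a substrate.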